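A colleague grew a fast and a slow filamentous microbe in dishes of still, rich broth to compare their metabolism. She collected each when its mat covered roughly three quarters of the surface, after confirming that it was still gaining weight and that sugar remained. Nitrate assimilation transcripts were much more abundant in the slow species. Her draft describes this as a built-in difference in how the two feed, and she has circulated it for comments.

Such profiles can arise when both cultures have exhausted their free amino acids and only one responds by turning to nitrate. Half the supply can disappear by 20% coverage. Weight can keep rising after the rest is gone, and leftover sugar is no evidence of leftover nitrogen. Her checks therefore cannot distinguish a constant species difference from different responses to depletion.

She should repeat the work with harvests defined by broth measurements. With batch and depth fixed, she should sample each species from 10% to 80% coverage, remove hyphae and protein, and assay free amino acids. Dividing by the concentration in uninoculated broth gives the fraction left. She should harvest while about half or more remains, pooling small mats as needed.

Each experimental dish then needs its own assay, judged against a window chosen beforehand. A range of 40–70% is sensible but unvalidated, and an earlier harvest would help show whether it is early enough. Her claim should wait until she can report similar residual concentrations for both species.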